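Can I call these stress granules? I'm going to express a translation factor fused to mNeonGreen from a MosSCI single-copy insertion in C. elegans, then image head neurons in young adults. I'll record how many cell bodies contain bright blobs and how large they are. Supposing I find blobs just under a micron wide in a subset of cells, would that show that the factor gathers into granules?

You could be reporting granules made by your label. Free mNeonGreen forms foci that size in some worm neuronal cell bodies, strongly when overexpressed and weakly even from one copy. Compare many cells against mNeonGreen alone at matched promoter, expression and age. Above all, remake the fusion at similar expression with monomeric EYFP (A206K), which on its own stays diffuse there. Describe the blobs as possible tag artefacts until that version, or antibody staining of the untagged factor, shows them too. Leave the stress granule claim out for now.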